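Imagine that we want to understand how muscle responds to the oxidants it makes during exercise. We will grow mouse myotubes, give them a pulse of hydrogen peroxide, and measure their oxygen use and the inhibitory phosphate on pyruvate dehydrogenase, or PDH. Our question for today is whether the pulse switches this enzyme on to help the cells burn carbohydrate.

Less phosphate and more respiration would tempt you to say yes. Yet human HEK293T cells show both while peroxide inhibits their PDH by oxidizing cysteines in its DLAT subunit. Different labs see different outcomes, and muscle may behave otherwise, so test your myotubes.

Take the samples you blot, prepare mitochondrial lysates, and measure how fast they make NADH in response to pyruvate, silencing lactate dehydrogenase with 0.2 mM GNE-140. If that rate falls below the untreated rate while phosphate drops or stays put, report the rate and investigate DLAT oxidation next.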